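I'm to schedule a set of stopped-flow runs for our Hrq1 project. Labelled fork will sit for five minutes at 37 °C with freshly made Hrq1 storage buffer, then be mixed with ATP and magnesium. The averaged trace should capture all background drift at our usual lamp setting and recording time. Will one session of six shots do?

Bleaching would be the standard worry, but it belongs in the drift that I'm meant to record. I do notice the familiar sequence of a wait with DNA followed by an ATP start. An enzyme's earlier surroundings can affect its later output, and Hrq1 can open about 30% of a fork this way, versus about 70% after waiting with ATP. For an activity measurement, I'd book time for both orders.

Whatever causes that difference, it needs helicase in the syringe, and these shots contain only its buffer. There is no protein to pretreat and no enzymatic plateau to underestimate. I'll book the one session, start with ATP as written, and average the six traces.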